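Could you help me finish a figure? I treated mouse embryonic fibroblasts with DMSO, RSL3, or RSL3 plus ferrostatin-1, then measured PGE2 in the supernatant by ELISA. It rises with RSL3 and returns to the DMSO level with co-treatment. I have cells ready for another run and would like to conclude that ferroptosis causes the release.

Your ferrostatin-1 wells all contain RSL3. Ferrostatin-1 can lower prostaglandin release from healthy cells too, so matching DMSO could conceal an intact RSL3 response on a lower baseline.

Repeat all three groups alongside ferrostatin-1 alone and medium incubated without cells. Divide RSL3 by DMSO, and co-treatment by ferrostatin-1 alone. A second ratio near one and clearly below the first supports ferroptosis dependence, while similar ratios leave it unresolved. Claim release only if RSL3 exceeds both DMSO and cell-free medium, because dying cells may simply stop consuming oxylipins already there.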